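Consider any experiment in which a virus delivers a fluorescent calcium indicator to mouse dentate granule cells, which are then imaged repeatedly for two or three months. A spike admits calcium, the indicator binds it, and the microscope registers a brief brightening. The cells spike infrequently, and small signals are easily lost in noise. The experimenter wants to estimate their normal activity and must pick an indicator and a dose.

Most people would maximize detection with plenty of GCaMP6s or jGCaMP8s. However, observed rate equals true rate times detection probability, and the indicator can change both. Heavy expression of these slow sensors can raise granule cell excitability, possibly through calcium buffering. Because these cells gate hippocampal input, generalized seizures can follow, usually at weeks 6–8. Better detection cannot recover the normal rate. Therefore protect that rate first: select GCaMP6f, which seldom causes seizures, and the smallest workable dose. Evidence remains sparse, so verify with weekly EEG throughout a full-length pilot.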